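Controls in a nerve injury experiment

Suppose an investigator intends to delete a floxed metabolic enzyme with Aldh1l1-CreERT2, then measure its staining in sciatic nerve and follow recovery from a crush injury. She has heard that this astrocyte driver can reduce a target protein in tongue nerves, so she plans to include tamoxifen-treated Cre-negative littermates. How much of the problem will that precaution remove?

Most people would first compare the two genotypes and assign any difference in recovery to astrocytes. The littermates do supply a valid staining baseline and account for tamoxifen exposure. They do nothing to identify which cells caused the difference.

The reduction is established for Cav2 in tumor-bearing tongue, using Cyagen line C001288 on C57BL/6, and probably reflects Schwann cell recombination. For another protein in sciatic nerve, that is grounds for checking.

Stain uninjured, tumor-free nerve from induced mice of both genotypes for the enzyme, a Schwann cell marker and an axonal marker. Loss restricted to Schwann cells means they should be regarded as targeted. If staining is unchanged, or axonal signal falls too, confirm induction in brain, then run deleted-allele PCR on nerve or score a Cre reporter in SOX10-positive cells.

Even spared Schwann cells would leave ganglionic glia and liver as candidates. A more selective driver is worth trying, though it may not settle the matter. The investigator should keep her littermates, check the nerve, and attribute altered recovery to Aldh1l1-expressing cells together.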